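Two genes, one for importing benzoate and one for attaching it to coenzyme A, can defeat attempts to clone them together in E. coli, even with neither inducer nor benzoate added. Probably, faint expression and traces in the broth lock up the scarce coenzyme. A nominally idle process can matter greatly when little is needed.

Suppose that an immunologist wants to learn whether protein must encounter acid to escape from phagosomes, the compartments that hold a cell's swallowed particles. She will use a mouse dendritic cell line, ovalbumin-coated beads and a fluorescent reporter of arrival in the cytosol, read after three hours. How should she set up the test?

She needs a condition in which a process is absent, and merely turning it down may leave enough to trigger the outcome. The customary choice, the proton pump blocker bafilomycin A1, resembles withholding inducer. Lingering acidity would be the faint expression, and escape the outsized consequence, making acid seem needless.

Even at 0.5 µM, bafilomycin can leave some acidification in such cells, probably enough for escape that the weak base ammonium chloride eliminates. Laboratories report differing results, so she should check, using beads tagged with the acid-sensing dye pHrodo. She should then compare vehicle, bafilomycin and the smallest dose of base that keeps the dye's signal level for all three hours. Escape that survives bafilomycin argues only against a need for strong acidity. To dismiss acidification altogether, she needs it to survive verified neutralisation with the base too.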